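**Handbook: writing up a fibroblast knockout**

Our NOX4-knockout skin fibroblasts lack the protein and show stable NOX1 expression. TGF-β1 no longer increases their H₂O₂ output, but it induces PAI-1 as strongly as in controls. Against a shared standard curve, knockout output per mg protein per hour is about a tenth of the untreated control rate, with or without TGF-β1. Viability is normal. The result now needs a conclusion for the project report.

A hasty report can wrongly call a response oxidase-independent when the knockout is still making plenty of peroxide. That happens when NOX1, with unchanged expression but alongside increased p22phox, keeps basal output high. Such cells need partner measurements and transient NOX1 silencing. Here, absolute output is far below the control baseline in both conditions, so the ordinary reading stands.

1. Plot the four absolute rates, because they demonstrate that production was suppressed.
2. Show the NOX4 blot and viability data, because they establish that the protein is gone and the cells are healthy.
3. Compare PAI-1 induction across biological replicates with the usual statistics, so that readers can judge how well it is preserved.
4. Conclude that PAI-1 induction does not require NOX4 and persists when measured H₂O₂ is strongly reduced. No double knockdown is needed, since there is no elevated output to explain.
5. Limit the claim to this marker and these cells. Reports of compensation vary among laboratories, so check the absolute baseline whenever you make a new line.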